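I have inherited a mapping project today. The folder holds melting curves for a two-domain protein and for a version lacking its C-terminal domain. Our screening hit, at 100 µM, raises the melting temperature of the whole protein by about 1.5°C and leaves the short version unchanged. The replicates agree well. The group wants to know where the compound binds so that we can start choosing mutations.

Shifts like this arise whenever something binds the folded protein more than the unfolded one. A pocket can do that, but so can an exposed hydrophobic surface that holds many molecules loosely. Deleting the domain removes either, so even a detergent could give my pattern, with good replicates and dose dependence.

I therefore need both constructs run with vehicle, compound, a known ligand and 100 µM CHAPS, in matched buffer and DMSO. I will subtract each construct's vehicle melting temperature. If CHAPS mirrors the compound, these scans cannot establish a site.

Experience with this control varies between laboratories, and detergents can destabilize as well as stabilize, so I must measure the sign and size of our own background.

Whatever CHAPS does, I also need saturation. I will run surface plasmon resonance with twofold dilutions from 200 µM, solubility permitting, and look for a plateau consistent with one molecule per protein. Mutations can wait for that. If the shift is detergent-like and nothing saturates, I will report a domain-dependent interaction without evidence of a specific site in that range.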